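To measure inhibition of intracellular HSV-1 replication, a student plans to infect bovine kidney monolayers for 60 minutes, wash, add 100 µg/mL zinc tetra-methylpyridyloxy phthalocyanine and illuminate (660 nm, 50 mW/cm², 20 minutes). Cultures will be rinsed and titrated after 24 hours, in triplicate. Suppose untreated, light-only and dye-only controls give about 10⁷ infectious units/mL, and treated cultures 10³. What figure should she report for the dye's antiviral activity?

The yield has fallen by four logs, but virus can only replicate in living cells, so we must ask whether the monolayer survived. This cationic phthalocyanine enters mammalian cells and generates singlet oxygen efficiently under red light. The concentration is roughly 100 µM and the light dose is 60 J/cm², whereas dyes of this kind commonly kill cultured cells at low micromolar concentrations with less light. Most of the monolayer will very probably die, which alone could account for the whole drop.

The controls cannot exclude this, because phototoxicity needs dye and light together, and none of them has both. She should give uninfected monolayers the identical combined treatment, measure viability at 24 hours across a dye dilution series, and repeat the yield assay at concentrations that leave the cells healthy.

She should report no figure for antiviral activity from this experiment. She can state only that treatment lowered virus yield by 4 log₁₀ under conditions likely to have killed the host cells.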